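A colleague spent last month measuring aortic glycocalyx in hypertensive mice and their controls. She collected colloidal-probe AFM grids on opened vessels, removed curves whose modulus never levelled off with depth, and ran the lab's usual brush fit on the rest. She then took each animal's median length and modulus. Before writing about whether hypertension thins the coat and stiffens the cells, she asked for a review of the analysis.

The medians cannot answer either question, because they can combine covered and bare endothelium. A bare cell that stiffens under load is fitted as a stiff cell with a short brush. An increase in bare area alone could therefore produce both apparent thinning and apparent stiffening.

She should restore the rejected curves, since the plateau filter can selectively remove bare sites. After fitting them all, she should classify them with a two-component Gaussian mixture on log brush length and log deep modulus. The long, soft group is covered and retains its lengths and deep moduli. The short, stiff group is bare, so its lengths should be dropped and its moduli taken near contact.

Her revised table should list, per animal, the covered fraction, the geometric mean length of covered sites, and a geometric mean modulus for each class.

She should also verify that the groups are distinct and form patches, because the mixture will split anything. Without staining, she can claim only that bare sites had no mechanically detectable brush.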